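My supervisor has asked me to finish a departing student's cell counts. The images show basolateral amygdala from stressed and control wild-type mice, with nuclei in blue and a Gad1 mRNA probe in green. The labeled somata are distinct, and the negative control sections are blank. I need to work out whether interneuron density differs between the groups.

A cell can turn green through a transgene or through detection of its own transcripts. With the GAD65-EGFP transgene, perhaps a third of green cells in this nucleus are principal neurons, so I would need an excitatory marker and separate evidence of each cell's identity. Our mice are wild type, however, and the signal comes from endogenous Gad1, which already identifies GABAergic cells. There is no reporter to be misexpressed. I will count the positive somata blind to treatment, divide by the sampled volume, and compare the groups using one value per mouse.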